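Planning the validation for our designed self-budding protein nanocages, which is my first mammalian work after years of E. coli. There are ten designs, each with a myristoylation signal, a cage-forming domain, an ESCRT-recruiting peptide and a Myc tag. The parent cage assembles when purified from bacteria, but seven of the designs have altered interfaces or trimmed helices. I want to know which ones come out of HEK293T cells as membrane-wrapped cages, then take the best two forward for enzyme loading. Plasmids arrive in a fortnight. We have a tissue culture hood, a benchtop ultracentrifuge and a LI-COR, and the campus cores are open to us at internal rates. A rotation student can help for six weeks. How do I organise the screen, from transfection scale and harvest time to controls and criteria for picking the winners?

I would screen all ten for release and membrane protection, then choose on evidence of assembled cages. Myristoylated protein can leave in vesicles without assembling, so the seven altered designs could pass every blot and still be wrong.

Before the plasmids arrive, learn the cell culture, test for mycoplasma and book cryo-EM for week five. Order parent-cage controls with the myristoylation glycine changed to alanine, the ESCRT motif disabled and an interface broken. Add empty vector and, ideally, a published enveloped cage as a positive control. Meanwhile, check the seven altered cages by E. coli expression, size exclusion and negative stain.

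In weeks one and two, transfect six-well plates at 70 to 80% confluence with 2.5 µg DNA and 7.5 µg PEI per well, on three separate days. Change medium after six hours and harvest at 24 to 48 hours, while cells look healthy. Clarify, filter at 0.45 µm and pellet through 20% sucrose at 100,000 g for an hour. Quantify Myc in pellet and lysate on the LI-COR, calculate the fraction released, and probe calnexin for debris. The student can run this once trained.

In weeks three and four, scale the best four or five to 10 cm dishes. Compare untreated, trypsin and trypsin plus 1% Triton samples, since enveloped protein should be digested only with detergent. Then strip the membrane and run a sucrose velocity gradient against the bacterial parent cage. Dominant-negative VPS4 should suppress release if budding depends on ESCRT.

Spend the last fortnight imaging the top three, by tomography if available. Winners should show cages inside vesicles, protease protection and reproducible release well above the mutants, say fivefold. Use yield and room for cargo to break ties, and keep one design with an unaltered cage if it passes.

If nothing is released, check the positive control first, then confirm that no tag precedes the myristoylation signal and try moving the ESCRT peptide.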